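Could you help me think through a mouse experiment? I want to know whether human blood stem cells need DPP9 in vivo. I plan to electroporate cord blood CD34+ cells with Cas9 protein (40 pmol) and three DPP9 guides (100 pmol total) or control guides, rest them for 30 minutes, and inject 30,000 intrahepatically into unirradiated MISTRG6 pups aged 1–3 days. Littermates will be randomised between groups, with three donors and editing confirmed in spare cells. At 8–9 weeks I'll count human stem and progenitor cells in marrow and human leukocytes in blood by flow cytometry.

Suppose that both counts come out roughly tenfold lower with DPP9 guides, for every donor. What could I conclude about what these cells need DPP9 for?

Intrahepatic transplantation relies on cord blood cells being able to lodge in the newborn liver and then colonise marrow. A migration defect could therefore lower both counts without impairing survival in marrow. To explain the whole result, it would have to cut effective seeding roughly tenfold, with no later recovery.

That is possible but not the likeliest explanation. Cells injected 30 minutes after electroporation still contain their existing DPP9 protein, so initial lodging and early trafficking should be largely normal, although later migration could occur after depletion. DPP9 is also intracellular, unlike its relative DPP4, which regulates homing by cleaving extracellular CXCL12. Its established role in restraining the NLRP1 and CARD8 inflammasomes makes cell loss more plausible.

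The comparison also assumes that editing itself is equally harmful in both groups. Human stem cells are sensitive to DNA breaks, so three cutting guides could reduce engraftment relative to non-targeting controls. A consistent tenfold loss from cutting one locus is unlikely, however, and controls that cut a neutral locus would account for it.

The result would support the conclusion that human stem and progenitor cells need DPP9 to establish or sustain a normal graft in vivo. The matching fall in blood leukocytes is what fewer progenitors would produce and does not imply a separate differentiation defect. Impaired survival is the leading explanation, but these counts alone do not identify the mechanism or demonstrate a self-renewal defect. A deficit persisting after intrafemoral injection would establish a requirement beyond homing, and rescue by deleting CASP1 or CARD8 would implicate inflammasome-driven death.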